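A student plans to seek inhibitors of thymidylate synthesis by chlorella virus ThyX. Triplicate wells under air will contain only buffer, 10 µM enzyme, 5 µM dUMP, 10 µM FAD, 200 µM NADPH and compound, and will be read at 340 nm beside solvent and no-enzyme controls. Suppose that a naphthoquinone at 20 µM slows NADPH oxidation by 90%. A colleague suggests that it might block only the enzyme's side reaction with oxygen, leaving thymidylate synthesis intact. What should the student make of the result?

These wells contain no methylenetetrahydrofolate, so they make no thymidylate. The assay follows NADPH reducing the enzyme's flavin, with oxygen reoxidising it. However, thymidylate synthesis depends on the same flavin reduction, and dUMP binds beside that flavin and stimulates the oxidase reaction. Blocking the nucleotide pocket or flavin reduction should therefore impair both activities.

For the colleague to be right, the naphthoquinone would have to exclude tiny oxygen molecules while still allowing NADPH, dUMP and the bulky folate to react at the same flavin. That is possible but much less likely than obstruction of the shared site. If the quinone merely replaced oxygen as the electron acceptor and was reoxidised by air, NADPH consumption would continue. Moreover, 90% inhibition with only two compound molecules per enzyme suggests fairly tight binding.

The student should treat the compound as a strong hit that probably inhibits thymidylate synthesis too, and advance it to the usual confirmation by measuring dTMP formation with the folate present.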